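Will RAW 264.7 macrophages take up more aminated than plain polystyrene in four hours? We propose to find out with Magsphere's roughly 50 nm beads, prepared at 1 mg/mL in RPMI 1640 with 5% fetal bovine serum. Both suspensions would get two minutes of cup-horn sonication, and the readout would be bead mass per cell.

Mass per cell equals objects internalized, times average beads per object, times mass per bead. Comparing surfaces fairly requires that middle factor to be near one for both types.

In this medium, cup-horn sonication leaves it near one for these plain beads but raises it for the aminated beads by aggregating them. Vortexing keeps the aminated beads mostly single at first, with aggregates accumulating over 24 hours at 37°C. To start both factors near one, sonicate only the plain beads, and vortex the aminated beads immediately before adding them.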